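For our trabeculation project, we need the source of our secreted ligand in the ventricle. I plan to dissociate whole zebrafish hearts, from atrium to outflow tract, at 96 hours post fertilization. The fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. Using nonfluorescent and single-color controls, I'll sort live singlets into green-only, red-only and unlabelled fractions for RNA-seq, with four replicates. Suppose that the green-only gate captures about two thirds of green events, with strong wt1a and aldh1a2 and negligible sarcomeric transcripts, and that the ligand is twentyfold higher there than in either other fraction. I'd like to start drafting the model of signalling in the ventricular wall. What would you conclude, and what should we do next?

Twentyfold enrichment across four replicates is unlikely to be noise, so let's ask which cells produced it. Cardiomyocyte contamination doesn't fit the negligible sarcomeric transcripts, and wt1a and aldh1a2 support epicardial identity. Dissociation can induce genes, though all fractions went through it, which makes that a weaker explanation. A rare source could be diluted in the unlabelled pool, but that wouldn't erase the green signal.

What else separates green-only cells from the green cells you left out? The missing third presumably carries red. Your red label is on membranes, and epicardial cells pulled off myocardium could keep fragments of it while still passing as singlets. Single-color controls wouldn't reveal that, because those fish can't produce the combination. So the gate may select for epicardium that never touched a cardiomyocyte.

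Is there any such epicardium in your preparation? From what I know of zebrafish anatomy, yes. The bulbus arteriosus in the outflow tract has a smooth muscle wall and a substantial covering of tcf21-positive cells at this stage. Those would sort cleanly as green-only, while ventricular epicardium could be concentrated in the discarded third. Neither wt1a nor aldh1a2 establishes which chamber a cell came from, and the lack of sarcomeric transcripts fits either origin. Recovering two thirds doesn't reassure me much when the loss could depend on location.

A ligand made only around the outflow tract could therefore give exactly your result. I can't say that it has, but even an unbiased gate would pool atrial, ventricular and outflow cells, and your model needs a source beside the ventricular myocardium.

I'd conclude with good confidence that the transcript is enriched in a tcf21-positive population somewhere in the heart, with its ventricular source still open. More sequencing of that gate won't locate it. Do fluorescent in situ hybridization for the ligand in intact 96-hour hearts, with both reporters visible and the outflow tract attached. Hold the model until then, and draft it around the epicardium only if the signal lies in green cells on the ventricle itself.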